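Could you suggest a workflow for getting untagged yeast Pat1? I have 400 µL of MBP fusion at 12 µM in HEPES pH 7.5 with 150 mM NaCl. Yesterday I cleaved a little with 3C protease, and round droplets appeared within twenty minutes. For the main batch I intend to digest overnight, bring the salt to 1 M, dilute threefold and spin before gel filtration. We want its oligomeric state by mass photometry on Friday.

Change the plan so that Pat1 meets arginine during cleavage or soon afterwards. Its condensates resist salt and glycerol, and they form below 1 µM, whereas your dilution only reaches about 4 µM. The spin could therefore remove most of your product. Waiting overnight makes matters worse, because day-old condensates need more arginine and may become fibrillar.

1. Leave most of the fusion uncut. Cleave about 100 µL at your intended working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP.
2. Within an hour of seeing droplets, split it into tubes giving 0, 50, 100, 250, 500 and 750 mM arginine. Adjust the arginine stock to pH 7.5 first, and equalize the final volumes. Include a high-salt tube and a glycerol tube for comparison.
3. Examine each by microscopy, reserve some unspun, and centrifuge the remainder. On a gel, divide the cleaved Pat1 band in the supernatant by that in an equal volume of unspun sample. Take the lowest arginine concentration giving a ratio near one.
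4. Confirm on a few microliters that 3C still cuts at that concentration, then digest the main batch with the arginine already present. If cutting is poor, digest briefly without it and add it within the hour.
5. Include the same concentration during clarification and gel filtration, since removing it can bring the droplets back. Save all fractions until you have found Pat1.
6. Do the prep on Friday itself. Dilute just before each acquisition, and match the residual arginine in the blank and calibrants.
7. Compare two residual arginine levels, because it can weaken real oligomers. Look for aggregates and, if possible, compare binding with Pat1 that never condensed.

These concentrations are starting points. The evidence comes from imaging a few proteins, so let your gel tell you the actual yield.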